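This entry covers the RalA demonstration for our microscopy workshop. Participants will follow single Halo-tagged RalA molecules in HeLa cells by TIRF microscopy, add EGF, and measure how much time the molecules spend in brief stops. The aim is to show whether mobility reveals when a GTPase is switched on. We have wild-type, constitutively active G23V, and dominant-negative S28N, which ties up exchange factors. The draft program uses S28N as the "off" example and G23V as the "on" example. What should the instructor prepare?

A quick two-dish demonstration could lead the class to call the inactive protein the most active. In EGF-treated SW48 cells, the comparable KRAS mutant, S17N, is trapped more than wild-type or oncogenic KRAS, presumably through its hold on the frequently trapped exchange factor SOS1. Not every lab sees that order, and RalA in HeLa cells needs its own rehearsal.

1. Prepare wild-type, G23V and S28N at matched expression, so that differences in abundance are not mistaken for effects of the mutations.
2. Withdraw serum for 1 hour. This quiets upstream signaling and gives you resting wild-type for comparison.
3. Record about 20 cells per construct before stimulation and after adding 10 nM EGF. Start with a 3.5-minute interval and adjust it to RalA's response. Both recordings matter, since a control that looks quiet at rest may change with stimulation.
4. Divide time trapped by total tracked time in each cell, using identical settings so that the fractions are comparable.
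5. Compare S28N at both times with starved, unstimulated wild-type. This is the deciding step, because an "off" example that stops clearly more would hide real activation.
6. If it does, use resting wild-type as a practical substitute. You can also use starved wild-type with 100 nM cetuximab, added 12 hours before imaging and left in, to keep the EGF receptor blocked.
7. When making that substitution, run a pull-down for GTP-bound RalA in parallel dishes, so that the labels "on" and "off" rest on something besides motion.

Book the rehearsal for the week before the workshop, and print S28N as the "off" example only if it passes step 5.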